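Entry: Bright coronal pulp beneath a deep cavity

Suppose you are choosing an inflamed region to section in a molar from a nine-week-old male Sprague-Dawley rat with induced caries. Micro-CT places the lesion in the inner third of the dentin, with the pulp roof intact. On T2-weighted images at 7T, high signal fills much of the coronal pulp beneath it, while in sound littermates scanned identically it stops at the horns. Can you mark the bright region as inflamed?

Yes, the ordinary interpretation applies to this tooth.

High signal misleads when it is confined to a pulp horn. In young rats of this kind, sound horns are almost always bright without containing inflammatory cells, so a bright horn alone cannot tell you whether pulpitis is present. Your signal reaches across the coronal pulp, well past its limit in the littermates, and it lies beneath a deep lesion that has not opened the chamber. That pattern goes with increased numbers of inflammatory cells. The intact roof also means that the darkening found around exposures does not enter into this reading.

Proceed as follows.

1. Match the MRI slices to the lesion on micro-CT.
2. Outline the broad bright area by eye, keeping a littermate's image beside it. There is no validated numerical cutoff to apply.
3. Choose a sectioning plane through both the lesion and the outlined area. If you need a severity grade, take it from those sections.

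Record the region as inflamed coronal pulp and section it as planned.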